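Anyone purifying the yeast pump Drs2p would assume that swapping its phosphorylated aspartate gives the same preparation, minus activity. I read that it gives very little of either subunit, possibly because they hold together poorly. A different inactivating mutation, E342Q, purifies normally.

The protease SPPL2c has a related catch. Its catalytic aspartates also help it hold and protect a partner, so mutating them falsely suggests that protection requires cutting. A mutation elsewhere stops cutting and spares protection. In both, the site chosen decides what else is lost.

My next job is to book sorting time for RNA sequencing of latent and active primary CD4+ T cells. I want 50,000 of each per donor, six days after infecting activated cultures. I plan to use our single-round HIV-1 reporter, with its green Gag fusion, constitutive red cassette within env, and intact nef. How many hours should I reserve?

That depends on the silent fraction, which could depend on another choice of site. Like those aspartates, env does double duty: it also separates the tat/rev coding exons. A cassette there can drain Tat and Rev, suppressing green output. I might get a conveniently quick sort, then sequence cells whose silence says little about their own biology.

My equivalent of the better mutant is a reporter with the cassette downstream of both second exons, and I'll accept losing Nef. Others report conflicting results, so I'll transfect both versions and their parent, and measure spliced tat/rev over gag. Then I'll pilot several doses, comparing at equal total infection because latency drops with increasing inoculum. I'll calculate the booking from the downstream reporter's day-six silent fraction, allowing for a much longer sort.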